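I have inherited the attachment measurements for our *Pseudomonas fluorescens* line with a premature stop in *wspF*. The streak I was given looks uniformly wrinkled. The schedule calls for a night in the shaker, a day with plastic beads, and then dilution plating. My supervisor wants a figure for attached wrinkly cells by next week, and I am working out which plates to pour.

My instinct says that two days is too brief to lose wrinkliness, and that only wrinkly cells will stick anyway. Neither assumption is safe. Matrix is expensive, so suppressors could spread overnight and attach alongside producers. I should allow for something like a third being smooth, though that is a thinly supported guide until I check our line. I will pour plates for each inoculum as well as each harvest, count both forms, and compare smooth / total between stages. My supervisor gets those fractions, the totals, and the wrinkly counts.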